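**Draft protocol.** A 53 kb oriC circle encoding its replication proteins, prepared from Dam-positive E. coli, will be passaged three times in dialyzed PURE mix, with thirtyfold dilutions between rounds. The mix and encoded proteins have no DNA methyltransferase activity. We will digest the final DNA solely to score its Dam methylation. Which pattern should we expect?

**Comments.** Repeated copying with pooled proteins can favour shortened templates once they arise. Large oriC circles probably produce these by breaking and rejoining, which matters when full-length DNA is the goal.

They may well appear here, but every new strand will be unmethylated, whatever the size of its circle. The original methylated DNA is diluted 900-fold either way. Expect the replicated product to resist DpnI and be cut by MboI, and proceed as drafted.

1. Run the three rounds in your usual mix.
2. Purify the DNA and divide it among DpnI, MboI and no-enzyme tubes.
3. Digest the starting stock alongside, expecting the opposite pattern.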